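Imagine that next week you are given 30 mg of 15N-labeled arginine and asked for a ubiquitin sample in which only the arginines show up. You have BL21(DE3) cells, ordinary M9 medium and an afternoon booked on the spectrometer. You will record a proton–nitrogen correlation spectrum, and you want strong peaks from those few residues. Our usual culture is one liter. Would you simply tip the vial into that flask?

Think about where a peak comes from. Each time a ribosome adds an arginine, it uses either one that you supplied or one that the cell made. Only yours carries the label, so the peak height, for a given amount of protein, reports the share that came from your vial.

You might expect that share to grow in step with the dose. It doesn't. For ubiquitin in these cells in M9, it stays low until about 40 milligrams per liter, then climbs steeply, and at 80 to 120 most of the arginine is labeled. Your one-liter flask, at 30, would use the whole vial and give you feeble peaks.

Why that shape? The cells may divert arginine into other products, such as polyamines. Or growth may use up a small dose early. Neither explanation is established, and the higher dose helps in either case.

So start near 100 milligrams per liter, and try a smaller flask first. You will get less protein, with high but incomplete labeling. I am quoting the free amino acid, so weigh 1.2 times as much if you have the hydrochloride.

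Now, results are not the same from lab to lab, so check yours before you commit the vial. Grow 10 milliliter cultures at zero, 40, 80 and 120 milligrams per liter. That costs 2.4 milligrams, or 4.8 in duplicate. Add the label at an OD600 of about 0.6, wait half an hour, induce with one millimolar IPTG, and express for three hours. Other timings may be just as good.

Digest the protein and compare arginine-containing peptides with the zero-dose control by mass spectrometry. Heavy divided by heavy plus light is your labeled fraction. That tells you which dose you need, though it won't tell you why.

Then take the lowest dose that labels well enough. If that is 100 or thereabouts, put your remaining 25 milligrams into 250 milliliters.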